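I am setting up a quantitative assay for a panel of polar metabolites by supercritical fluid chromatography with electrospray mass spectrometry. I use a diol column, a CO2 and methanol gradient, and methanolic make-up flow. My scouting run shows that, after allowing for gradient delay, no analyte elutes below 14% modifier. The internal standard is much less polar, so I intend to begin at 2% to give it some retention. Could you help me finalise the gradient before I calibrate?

Begin at about 10% modifier, a few points below what your first analyte needs. From a 2% start, the standard would elute in nearly pure CO2, where the spray can pulse despite make-up flow. Its area can then be erratic even though its retention time is stable.

Every result is divided by that area. For independent errors, relative standard deviations combine as RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²), so a noisy standard spoils the whole panel.

The evidence for raising the start is preliminary, and not every column or interface pulses, so verify the setting. Inject spiked matrix about six times from each start, 10% and 2%, and compare the RSDs of the standard's raw area, the analyte areas and the ratios. Scatter limited to early peaks points to pulsing, especially if their UV areas are steady.

Confirm that the early analytes stay resolved and the standard clears the solvent front. If the standard merges with the front, or the ratios are noisier than the raw analyte areas, replace it with one that elutes among the analytes.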